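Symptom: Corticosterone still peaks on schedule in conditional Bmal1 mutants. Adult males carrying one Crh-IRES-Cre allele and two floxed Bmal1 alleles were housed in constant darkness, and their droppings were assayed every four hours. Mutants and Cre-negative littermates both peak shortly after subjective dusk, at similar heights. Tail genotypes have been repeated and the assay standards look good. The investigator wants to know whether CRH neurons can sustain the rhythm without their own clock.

Likely cause: The neurons still have their clock. A single Crh-IRES-Cre allele leaves BMAL1 protein in paraventricular CRH cells, presumably through incomplete recombination. Tail genotyping cannot reveal this.

Remedy: Mate the one-copy floxed mice together and select the quarter of offspring that are Crh(Cre/Cre); Bmal1(fl/fl), using assays for both the wild-type and knock-in Crh alleles. Handle concerns about the insertion by adding Crh(Cre/Cre); Bmal1(+/+) controls. Homozygosity is unsuitable if those animals are abnormal or the insertion disables Crh.

Confirmation: Support for this fix is limited, and not every lab sees the same thing. Stain your own one-copy and two-copy animals for CRH and BMAL1, giving intraventricular colchicine 24 hours before perfusion. Look for loss in CRH neurons, with normal cell counts and preserved BMAL1 in neighboring cells and the suprachiasmatic nucleus.

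Then repeat the collection in darkness. With true deletion, expect amplitude to fall by about half and peak times to scatter. Evaluate individual animals, and test peak clustering with a Rayleigh test.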